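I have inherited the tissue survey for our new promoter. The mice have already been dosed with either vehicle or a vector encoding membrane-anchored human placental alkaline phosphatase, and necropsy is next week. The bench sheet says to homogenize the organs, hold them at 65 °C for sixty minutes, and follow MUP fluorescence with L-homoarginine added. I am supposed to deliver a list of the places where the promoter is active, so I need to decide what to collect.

A mouse kidney homogenate can read high in this assay with no reporter in it, because native activity can withstand both heat and homoarginine. If I simply listed every organ above the blank, I could accuse a perfectly good promoter of leaking.

So my priority is kidneys from several vehicle animals, run together with the treated ones. I will take their other organs too, since each tissue needs its own baseline. I cannot borrow a number, as the little evidence available comes from male C57BL/6 mice and gives no magnitude.

I also must not grind everything up. I will fix part of each organ for histochemistry and include vehicle tissue and a known positive in the staining run.

After calibrating against placental enzyme and normalizing to protein, I will estimate each treated-minus-vehicle difference and its confidence interval. Kidney makes my list only with an excess backed by staining or reporter transcript. Matching high values without staining mean background, which I will explain when I exclude it. A signal in an organ whose controls are low still counts.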